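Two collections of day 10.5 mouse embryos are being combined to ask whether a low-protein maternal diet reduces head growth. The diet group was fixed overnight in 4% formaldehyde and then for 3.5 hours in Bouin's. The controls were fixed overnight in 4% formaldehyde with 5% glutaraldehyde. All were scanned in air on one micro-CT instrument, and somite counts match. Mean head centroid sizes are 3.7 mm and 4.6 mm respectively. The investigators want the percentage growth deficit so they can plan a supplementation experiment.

Most people would first divide 3.7 by 4.6 and announce a deficit of about 20%. To see why that fails, follow a head from dissection to scan.

Processing leaves each landmark at some fraction f of its original distance from the centroid. Centroid size is the square root of the sum of those squared distances, so it also scales by f, with no cube root needed. Consequently:

Observed ratio = living ratio × (diet group's f / controls' f).

A blanket allowance of 10–20% cancels out of this ratio, but the real fractions differ. Bouin's can take a little over a quarter off linear size, whereas formaldehyde–glutaraldehyde takes roughly 2–8%.

Divide each group by its own fraction. Starting values give 3.7/0.735 ≈ 5.0 mm and 4.6/0.92 = 5.0 mm. Fixation alone could account for the whole deficit.

Those divisors rest on limited two-dimensional evidence, assume similar shrinkage along every axis, and may not transfer, as results elsewhere are mixed. Check them before planning supplementation:

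1. Divide each new litter between the two protocols and count tail somites.
2. Photograph every embryo submerged in a consistent resting position when fresh, after fixation and after scanning.
3. Place the same landmarks throughout. Obtain f by dividing each step's mean centroid size by the fresh mean.
4. Superimpose the configurations, regress out somite stage, and find each embryo's Procrustes distance from its fresh shape. Even heads that hold their size can distort in air, and division cannot repair that.
5. Reposition and remeasure about ten embryos on separate days to confirm that processing effects exceed measurement error. Watch for changes in resting pose that imitate distortion.

Recalculate the deficit, showing raw sizes, factors and rounded estimates. Since diet and fixative coincide completely here, confirm any remaining difference in groups processed alike.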